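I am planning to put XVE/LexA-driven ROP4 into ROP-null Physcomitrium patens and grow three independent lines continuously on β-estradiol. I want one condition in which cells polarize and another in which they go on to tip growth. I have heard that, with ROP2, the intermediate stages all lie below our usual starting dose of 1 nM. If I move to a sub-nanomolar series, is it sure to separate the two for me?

It is the right starting range, but your lines may have different thresholds. ROP rescue does come in stages, because different processes need different total amounts of ROP. ROP2 gives partial polarity at 0.02 nM, occasional tip growth at 0.2 nM, some caulonemata at 0.4 nM and nearly normal growth at 0.9 nM. Starting at 1 nM skips them all. Those numbers belong to one construct at one locus, however, and some lines need about 1 µM for maximal induction.

Plate each line at those four doses, at zero and at 1 µM, beside wild type on solvent and on 1 µM. Score cell shape and tip growth throughout, since phenotype separates low doses at which RT-qPCR barely detects transcripts. Compare transcripts at 0.9 nM and 1 µM before calling any response flat or absent.

Where neighbouring low doses differ, try smaller steps between them, which may pull your two states apart. If 1 µM adds expression or rescue, titrate between 1 nM and 1 µM. Run all six doses on all three lines before choosing one.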